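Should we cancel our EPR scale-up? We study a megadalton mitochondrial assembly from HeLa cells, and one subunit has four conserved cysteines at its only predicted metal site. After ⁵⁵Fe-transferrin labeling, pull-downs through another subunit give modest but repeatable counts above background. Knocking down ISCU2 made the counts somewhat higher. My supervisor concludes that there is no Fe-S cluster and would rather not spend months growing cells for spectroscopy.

Don't cancel on that result. ISCU2-depleted cells take up excess iron, and mitochondrial aggregates probably stick to the resin, so a real cluster can give exactly this pattern.

Knock down your four-cysteine subunit instead, which should spare iron regulation. Verify unchanged lysate ⁵⁵Fe per milligram, normalize resin counts to input protein, and blot for bait and partners. A fall toward background with the assembly still recovered supports specific binding and justifies spectroscopy. Not every lab sees the rise, so check whether your ISCU2 knockdown also increases lysate iron and counts on control resin.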